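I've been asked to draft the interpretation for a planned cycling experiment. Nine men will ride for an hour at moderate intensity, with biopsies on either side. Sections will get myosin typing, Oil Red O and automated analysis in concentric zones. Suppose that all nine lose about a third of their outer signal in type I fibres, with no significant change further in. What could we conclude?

Nine out of nine would be tempting. But I'd be comparing zones through a single reagent, and if it reads them differently, it will do so in all nine. Agreement tells me that a pattern is repeatable without telling me whether the tissue or the method produced it.

Oil Red O is known to skew the picture towards the outer zone. Perhaps its background masks droplets, and perhaps it binds membrane lipids, though neither is established. So I could end up explaining why muscle burns its outermost fat first when the inner store had fallen just as far.

I can't infer preferential peripheral use from this dye, because BODIPY 493/503 can show similar losses in both zones under these conditions. I'll ask for spare sections to be kept, stained with BODIPY for 20 minutes in the dark, and imaged within a day, then test whether the change depends on zone. Electron microscopy would also serve. Without either, my draft will say only that peripheral Oil Red O staining decreased and that central depletion may have gone undetected.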